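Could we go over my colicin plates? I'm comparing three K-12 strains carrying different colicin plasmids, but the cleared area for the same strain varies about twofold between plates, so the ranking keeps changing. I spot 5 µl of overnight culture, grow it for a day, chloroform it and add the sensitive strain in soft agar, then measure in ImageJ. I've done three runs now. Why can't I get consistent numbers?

Most likely your lawns vary, since denser indicator and thicker agar shrink zones. Area also exaggerates this: twofold in area is only 1.4-fold in diameter.

Use level, equally dried 25 ml bases and 4 ml of soft agar with 100 µl of indicator at OD600 0.3. Match producer densities and growth times. Put all three strains on each of four plates, well apart, and compare halo widths within plates.

Check your existing images too. Round zones that vary together implicate the plates. Tails or ragged edges suggest colony material spreading during overlaying, so kill thoroughly and pour gently from the edge. If ruler measurements disagree with ImageJ, fix the scale and threshold.

If rankings still swap, titrate twofold dilutions of lysates. The strains may be similar, and zone size also reflects diffusion.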